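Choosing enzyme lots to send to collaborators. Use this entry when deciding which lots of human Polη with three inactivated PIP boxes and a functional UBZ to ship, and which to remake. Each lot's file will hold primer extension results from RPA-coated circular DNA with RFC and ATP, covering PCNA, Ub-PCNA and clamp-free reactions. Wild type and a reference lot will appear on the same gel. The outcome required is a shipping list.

Both clamps lower this mutant's extension, and its UBZ cannot give net stimulation without a PIP box. Demanding a flat or increased signal would therefore exclude good lots.

1. Confirm that wild type is stimulated, since otherwise the assay needs troubleshooting.
2. Check clamp-free activity against the reference, because the baseline must be normal and able to reveal a drop.
3. Compare each lot's clamp reactions with its own baseline, which isolates the clamp's effect.
4. Ship lots that fall with both clamps and pass routine identity and purity checks, which this pattern cannot replace.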